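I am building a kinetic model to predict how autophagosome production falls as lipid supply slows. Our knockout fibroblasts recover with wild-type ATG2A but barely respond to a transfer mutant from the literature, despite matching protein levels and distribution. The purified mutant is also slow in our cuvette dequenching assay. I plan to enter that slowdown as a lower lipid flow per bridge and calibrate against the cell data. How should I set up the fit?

Your cuvette signal depends on how many bridges form as well as on flow through each. A mutant that tethers poorly could give both your results while localising normally, so your model could exaggerate the control exerted by transfer.

Evidence for such defects is sparse, so measure it before fitting. Compare fluorescent liposome capture on membrane-coated beads across subsaturating concentrations of both proteins, with a protein-free blank and your cuvette lipids and partners. Hold bridge number constant only if capture matches. Failing that, model both explanations and state that your data cannot distinguish them.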